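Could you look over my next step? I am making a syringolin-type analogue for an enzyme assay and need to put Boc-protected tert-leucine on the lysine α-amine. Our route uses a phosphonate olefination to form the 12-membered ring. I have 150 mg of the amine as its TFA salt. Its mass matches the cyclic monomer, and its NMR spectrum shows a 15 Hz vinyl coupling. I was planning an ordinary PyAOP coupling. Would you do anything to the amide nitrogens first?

I would leave them alone. Their substitution matters while the ring is being formed, when dimethoxybenzyl on the lysine ε-nitrogen helps and the same group beside the aldehyde can prevent closure. Your mass and vinyl coupling show that the ring is already made, so there is no aldehyde left to obstruct.

Go ahead with PyAOP and DIPEA in DMF, allowing an extra equivalent of base for the salt. Follow the disappearance of the amine by LC–MS, give the hindered acid time to react, and purify as usual.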